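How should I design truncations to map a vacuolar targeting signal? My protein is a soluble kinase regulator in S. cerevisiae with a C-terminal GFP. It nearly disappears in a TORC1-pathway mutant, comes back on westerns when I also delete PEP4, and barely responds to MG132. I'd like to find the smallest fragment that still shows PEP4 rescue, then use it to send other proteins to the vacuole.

Scoring fragments by rescue alone could give you a "vacuolar targeting signal" that never sends anything to the vacuole. Cells without Pep4 may have altered amino acid pools and TORC1 activity, which could prevent the phosphorylation that marks your protein for destruction elsewhere. You might simply map that regulatory region. The mechanism hasn't been demonstrated, and nobody knows how common it is, so test the full-length protein before cloning.

The most informative experiment is microscopy. Stain the wild type, your mutant, pep4Δ and the double mutant with CMAC, and measure green signal separately in vacuole and cytoplasm. If the vacuole normally digests your protein, the extra material in the double mutant should be inside it.

Then check your mutant with PEP4 intact. GFP outlasts its partner in the vacuole, so you should see a fluorescent lumen and a roughly 27 kDa band. For each lane, work out free GFP / (free GFP + full-length fusion). Expect it to go up in your mutant and down when Pep4 is absent. Include a tagged transporter undergoing endocytosis so that a negative result means something.

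Three supporting checks follow. Run all four extracts with and without phosphatase, and suspect an upstream effect if the rescued protein is less phosphorylated. Look at per-cell intensities from independent cultures, since a western hides whether only some cells recover. Lastly, show that your MG132 treatment stabilizes a known proteasome substrate, and do a cycloheximide chase in the double mutant. If the protein still decays, block both pathways to test for another route. Compare untreated levels too, as cycloheximide stimulates TORC1.

If you get vacuolar accumulation plus Pep4-dependent GFP release, make your truncations and score them by those two readouts. If the rescued protein is cytoplasmic, you can say that its loss depends on vacuolar proteases, perhaps indirectly. The degradation site would remain unknown, and you would have no evidence yet of a targeting signal to map.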